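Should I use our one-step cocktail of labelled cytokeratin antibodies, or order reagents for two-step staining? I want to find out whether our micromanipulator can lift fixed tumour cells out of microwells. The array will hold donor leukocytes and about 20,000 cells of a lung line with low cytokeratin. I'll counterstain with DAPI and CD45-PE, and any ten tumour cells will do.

**Best answer:** You are applying a standard-strength test to a weak responder, which can leave real targets looking blank. Similarly, a dilution of activating vector that labels hippocampal neurons can leave infected cerebellar neurons dark, probably because they need more to switch on.

Direct cytokeratin conjugates can indeed miss about nine dim cells in ten. That spoils an experiment when the missed cells belong in the answer, as in a count. But you need any ten, and even a few percent of 20,000 gives you hundreds.

Use the one-step cocktail as usual. Choose ten nucleated, cytokeratin-positive, CD45-negative cells, and see whether the instrument lifts them.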